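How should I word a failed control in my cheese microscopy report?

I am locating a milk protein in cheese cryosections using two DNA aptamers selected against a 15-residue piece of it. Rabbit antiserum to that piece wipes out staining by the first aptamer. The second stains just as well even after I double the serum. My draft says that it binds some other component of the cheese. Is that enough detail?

Write "specificity unresolved" for now. An antibody may need only seven or eight residues, and your whole serum could favour one end of the piece. Doubling it would still leave the opposite end available.

You can check this directly by offering the aptamers peptide that is attached through those antibodies. Put the antiserum on protein A beads, rinse, and split them. Incubate one lot with 3 µM peptide and one without for an hour. Rinse three times, add either aptamer at 1 µM for another hour, and rinse three times again. Strip with 0.15 M NaOH, neutralise with equimolar HCl, and run replicate qPCR with a standard curve. If copies with peptide divided by copies without rises only for aptamer two, separate sites are likely.

Back on sections, use 250 nM aptamer premixed with 12.5 µM recombinant protein, kept present throughout. Staining should weaken, unlike an unrelated aptamer's. Confirm by pull-down from homogenised cheese and immunoblotting.

Your original sentence becomes reasonable if these fail with good controls. Passing supports keeping the aptamer, without excluding additional partners.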